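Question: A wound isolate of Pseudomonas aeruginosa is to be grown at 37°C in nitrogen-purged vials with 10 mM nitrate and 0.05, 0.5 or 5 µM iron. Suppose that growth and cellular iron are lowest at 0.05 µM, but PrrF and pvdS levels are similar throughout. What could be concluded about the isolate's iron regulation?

Model answer: The variable serves both as a signal and as a metabolic necessity. Lowering such a variable may strengthen the stimulus while weakening the capacity to answer it, producing a flat curve. Here, cells respiring nitrate probably need so much iron that the poorest cultures cannot mount a response. A normal isolate might thus be labelled a regulatory mutant, and no defect can be inferred.

Under these conditions, withholding iron can almost stop growth with little induction, so neither yield nor iron content demonstrates a starvation response. Binding Fe(II) with calprotectin in replete medium can give growth and strong induction of both genes. Because findings are inconsistent across laboratories, this needs testing in the isolate and a reference strain. Supply 5 µM Fe(II) and 1 mM calcium, add 0, 10 or 20 µM calprotectin, and look at eight hours for raised PrrF together with rising viable counts.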